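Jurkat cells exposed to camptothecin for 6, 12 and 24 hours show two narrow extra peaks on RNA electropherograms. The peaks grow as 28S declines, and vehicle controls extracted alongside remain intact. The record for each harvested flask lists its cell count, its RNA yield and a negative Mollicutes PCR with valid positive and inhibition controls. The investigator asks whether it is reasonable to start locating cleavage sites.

A narrow peak forms when many RNA molecules share a length. If a long RNA is cut at preferred positions, the parent declines as products of fixed length accumulate. These traces behave that way.

That reasoning becomes unsafe in cultures of unknown infection status, because Mycoplasma can convert the usual diffuse chemotherapy response into discrete bands. Here, however, the harvested flasks themselves tested negative for Mollicutes, the class that includes Mycoplasma. The bands already occur in clean cells, so mapping can go ahead.

The procedure follows from the geometry. A single cut at distance x from the 5′ end of an RNA of length L leaves pieces of lengths x and L − x. Probe northern blots for each end of 28S and size the products. A fragment retaining the original 5′ end places a cut at roughly its own length, while one retaining the 3′ end places it at L minus its length. Refine those positions by primer extension.

Positions alone will not identify the enzyme. Apoptosis is a plausible explanation that needs its own test.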